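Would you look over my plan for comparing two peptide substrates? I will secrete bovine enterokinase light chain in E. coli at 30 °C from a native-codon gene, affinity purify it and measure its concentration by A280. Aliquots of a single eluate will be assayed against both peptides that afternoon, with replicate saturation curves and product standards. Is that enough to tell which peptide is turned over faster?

Apparent kcat comes from dividing a fitted maximum rate by the protein concentration, so it reflects the preparation as well as the chemistry. For this enzyme, that matters when batches made with different codons or temperatures are compared, since their values can differ severalfold.

Your two peptides will meet the same eluate. The protein concentration and active fraction are shared, and both cancel when you divide one kcat by the other. Your plan is sound, so fit the curves and rank the substrates as intended.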